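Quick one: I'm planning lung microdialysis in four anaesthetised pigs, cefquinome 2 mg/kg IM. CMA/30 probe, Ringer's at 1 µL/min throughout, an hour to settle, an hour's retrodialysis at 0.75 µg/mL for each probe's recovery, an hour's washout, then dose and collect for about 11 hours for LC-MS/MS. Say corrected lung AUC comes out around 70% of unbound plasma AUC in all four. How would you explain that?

I'd first ask whether retrodialysis misjudges inward recovery. It would have to overestimate it by roughly 40% to create that gap. Cefquinome is small, hydrophilic and unlikely to stick to the probe, and you calibrate each probe in place at the sampling flow, so that much asymmetry is implausible.

Slow distribution alone would delay the peak without reducing total AUC, and 11 hours covers several half-lives. However, a lung probe contacts both interstitial and airspace fluid, and cefquinome crosses the tight alveolar epithelium poorly. Local clearance could also contribute.

I'd explain it as good but incomplete lung penetration, with free exposure around the probe about 30% below that in plasma.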